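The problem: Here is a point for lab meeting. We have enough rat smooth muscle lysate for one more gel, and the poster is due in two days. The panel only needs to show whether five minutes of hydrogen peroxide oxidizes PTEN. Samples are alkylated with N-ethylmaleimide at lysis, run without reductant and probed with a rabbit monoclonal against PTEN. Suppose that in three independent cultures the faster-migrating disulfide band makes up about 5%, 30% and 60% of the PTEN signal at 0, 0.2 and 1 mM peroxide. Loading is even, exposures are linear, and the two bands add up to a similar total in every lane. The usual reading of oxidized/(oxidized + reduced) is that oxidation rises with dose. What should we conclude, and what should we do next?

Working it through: Before I spend the last lysate, I want to see whether anything between the dish and the blot could have manufactured this trend. Peroxide enters the cells, and some PTEN forms a disulfide involving its catalytic cysteine. I know that this species runs faster without reductant, so the band is where I would expect it.

At lysis, leftover peroxide or air could oxidize more protein. But N-ethylmaleimide caps the free thiols at that point, and untreated cultures show only about 5%, so handling alone contributes little. For carryover to explain the rise, diluted peroxide would have to outrun the alkylator substantially, and nothing here suggests that. Losing disulfides during lysis would make me underestimate the response.

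Next the protein enters the gel. Some could be stuck in larger disulfide complexes, or be irreversibly oxidized and run with the reduced form. The steady total argues against much disappearing into complexes. Hidden irreversible oxidation would mean still more oxidation than I measured, which leaves my answer intact. Could the fast band be a cleavage product? Extensive, tidy cleavage within five minutes, landing just where the known disulfide form runs, seems far-fetched.

Then comes the antibody, which worries me most in principle. A monoclonal might see the alkylated and disulfide forms unequally, or they might transfer differently, distorting the ratio. But then moving more than half the signal from one band to the other should change their sum noticeably. With even loading and linear exposures, the sum stays similar. What leaves the upper band arrives in the lower one, so a large detection bias doesn't fit.

A reducing gel would confirm the band's chemistry, but it is very unlikely to change this modest claim, and I already have three independent cultures. I am confident that five minutes of peroxide oxidizes PTEN in these cells, increasingly across the doses tested. I'll tell lab meeting that no further gel is needed, and make the panel from a representative blot and the three cultures' values, plotted as the percentage of PTEN signal in the disulfide band.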